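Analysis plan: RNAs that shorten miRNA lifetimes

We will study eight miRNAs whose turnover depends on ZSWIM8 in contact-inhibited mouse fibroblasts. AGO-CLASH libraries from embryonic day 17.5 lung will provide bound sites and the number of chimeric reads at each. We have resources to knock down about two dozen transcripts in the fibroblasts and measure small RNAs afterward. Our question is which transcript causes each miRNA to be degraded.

No site will be excluded for having few chimeras. Among conserved, well-paired sites from embryonic tissue, counts poorly predict trigger activity in fibroblasts, so a cutoff could remove the transcripts we want.

Libraries will be enriched with biotinylated probes for the eight miRNAs. Eligible UTR or noncoding sites must have a perfect seed match, at most seven consecutive mismatches after it, six or more consecutive pairs within the miRNA's last 13 nucleotides, and positive vertebrate phyloP scores in both paired segments. For each miRNA, we will advance the three fibroblast-expressed candidates with the most negative 3′ pairing energy.

This ranking has no demonstrated advantage over others, and findings on counts vary between laboratories. We will therefore locate known active triggers in both rankings, before and after filtering, and add counts as supporting evidence if they recover them.

We expect most candidates to fail. Those for which two CRISPRi guides each raise the miRNA, but not its passenger strand, will proceed to 100–300 base pair site deletions, assayed with and without ZSWIM8.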